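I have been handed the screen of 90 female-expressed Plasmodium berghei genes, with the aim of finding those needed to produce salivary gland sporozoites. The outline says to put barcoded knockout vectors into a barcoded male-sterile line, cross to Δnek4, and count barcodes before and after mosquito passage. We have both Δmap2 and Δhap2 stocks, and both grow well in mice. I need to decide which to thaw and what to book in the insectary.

I should thaw Δhap2 and take one pilot pool all the way to glands. It is tempting to treat the stocks as interchangeable, but male sterility and healthy blood growth tell me nothing about what happens after fertilization. The Δmap2 barcode tends to slip below half and swing between replicates in oocysts and sporozoites, possibly through faulty sporozoite development. The evidence is modest, so I want to see how Δhap2 behaves in our mosquitoes.

I will book four cages of about 50 for roughly 30 mutants. I need the blood used for feeding, from day 5 after transfection or later, then midguts around day 12 and glands on day 21 after the feed.

My deciding number is background reads over background plus target reads, calculated separately for every sample. With one barcode of each kind per mutant, it should remain near 50%, about as tightly as in blood. A falling or erratic value means changing donors. Simply discarding background reads would fix my denominator while leaving any genetic interactions in place. The other two pools can wait for that answer.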